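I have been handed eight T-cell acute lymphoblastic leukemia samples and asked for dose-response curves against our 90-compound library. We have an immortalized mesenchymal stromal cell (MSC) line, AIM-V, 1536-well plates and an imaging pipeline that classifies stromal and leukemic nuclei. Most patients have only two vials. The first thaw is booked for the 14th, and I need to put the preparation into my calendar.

My main decision is what to suspend the blasts in. Fresh AIM-V is convenient, but primary leukemia cells added that way can lift the stroma. Holes can appear within a day and turn into mixed clumps that our pipeline cannot segment. Lymphoblastic samples can do this too, and one well-behaved vial does not guarantee the next. I will use MSC-conditioned medium for all eight, which means starting early.

On the 8th, I will seed separate MSC dishes in growth medium.

On the 11th, at about 70% confluence, I will rinse them with PBS and switch to AIM-V. Each full plate needs about 3.1 mL of suspension, plus dispenser dead volume.

On the 13th, I will seed the assay plates with 900 washed MSC per well in 4 µL of fresh AIM-V, so no exchange is needed later.

On the 14th, I will collect the medium from the dishes, centrifuge out detached MSC, and immediately suspend the thawed blasts in the undiluted supernatant. To deliver 5,000 cells in 2 µL, I need 2.5 million per mL. I will add that gently onto the existing 4 µL, giving one third conditioned medium.

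On the 15th, I will check the cocultures for holes and clumps, then dose in minimal volume. Stroma-only wells would look fine either way. Slightly lower viability at this point need not carry through to readout.

On the 18th, I will image, inspect again, and check vehicle wells for low MSC counts and scattered replicates. Strong detachment means repeating the screen, so I will reserve the second vials.

The mechanism is unknown, and the evidence is thin and rests on one MSC line. Where cells allow, I will run several samples in both media. If both layers hold, final viability and half-maximal concentrations should agree about as well as independent repeats.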